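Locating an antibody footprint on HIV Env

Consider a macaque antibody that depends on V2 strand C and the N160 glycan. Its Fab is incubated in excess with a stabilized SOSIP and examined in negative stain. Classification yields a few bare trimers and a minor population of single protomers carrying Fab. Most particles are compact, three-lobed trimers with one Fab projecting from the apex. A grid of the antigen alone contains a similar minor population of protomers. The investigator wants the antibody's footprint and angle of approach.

The standard procedure is to reconstruct the bound trimers and dock a closed Env model into the map. Its weakness is that some V2 epitopes are blocked by neighboring protomers in closed Env. Antibodies to those surfaces leave closed trimers unliganded, may appear only on free protomers, and often neutralize better without N156. For them, deleting that glycan can make an assembled, occluded-open trimer available for binding.

In this example, however, most compact trimers already carry Fab. The epitope is evidently accessible, and the standard procedure applies with the existing antigen. The free protomers were present before Fab was added, so they give no reason to suspect antibody-driven disassembly.

Select the trimer classes and use three-dimensional classification to separate bound from unbound particles. Refine the bound set without imposing symmetry, since threefold averaging would smear the single Fab. Dock a closed trimer and a Fab model, check that both fit the density, and measure the angle between the Fab's long axis and the trimer axis. Report the footprint as approximate, because negative stain does not resolve individual contacts.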